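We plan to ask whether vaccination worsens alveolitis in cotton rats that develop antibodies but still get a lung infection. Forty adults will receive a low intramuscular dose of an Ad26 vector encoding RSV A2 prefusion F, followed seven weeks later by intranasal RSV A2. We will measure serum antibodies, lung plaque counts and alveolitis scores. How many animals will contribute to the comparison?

A hasty report of "no worsening during infection" would rest on almost no relevant animals.

The usable number is N × P(seropositive) × P(culturable lung virus, given seropositivity). With this vaccine and A2 challenge, the last factor is nearly zero. Lowering the vaccine dose alone mainly adds seronegative animals. A tenfold larger inoculum leaves the product near zero and tends to raise alveolitis in controls as well as vaccinees.

Both probabilities must therefore be substantial at once. That happens when a dose at the edge of seroconversion is paired with RSV B Wash 18537. Give 2×10⁵ to 6×10⁵ viral particles once, measure antibodies at week 7, challenge intranasally with 10⁵ pfu of B Wash, and collect lungs five days later.

The product is then about a half at the lower dose and a fifth at the higher, so forty animals should supply roughly twenty or eight. Use 2×10⁵ particles with B Wash for these forty, and add a wide range of other doses, scoring protected animals too, to complete the safety assessment.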